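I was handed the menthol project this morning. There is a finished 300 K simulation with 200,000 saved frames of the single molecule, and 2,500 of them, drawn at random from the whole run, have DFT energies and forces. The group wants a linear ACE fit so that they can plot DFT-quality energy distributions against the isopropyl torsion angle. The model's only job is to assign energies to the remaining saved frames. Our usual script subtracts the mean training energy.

Does that subtraction need changing? It causes trouble when a body-ordered model leaves its data. The interactions go to zero for separated atoms, so a mean reference makes loose atoms as stable as the molecule, and an unsampled barrier may come out as a dip. For driven scans or hotter dynamics, I would pin the one-body terms to isolated-atom energies.

But my training frames are a random draw from the very frames I must label. The model will never move an atom or meet a different distribution. This is interpolation, held-out error measures what I care about, and centering tends to do slightly better on it. I'll keep the script.

1. I'll confirm that all the DFT calculations used identical settings, then set aside 250 frames for validation and 250 for testing.
2. I'll compute the mean energy of the other 2,000 and use E_total − E_mean as the energy target.
3. I'll fit energies and forces together. The constant shift leaves the force targets alone.
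4. I'll keep our normal basis, with an inner cutoff on the many-body part and a low-degree pair part for repulsion.
5. I'll find the coefficients c that minimize ‖Ψc − t‖² + λ‖Γc‖², where Ψ and t are the weighted design matrix and targets. The diagonal smoothness penalty Γ has entries Σ(n^p + l^p), summed over radial and angular indices.
6. I'll pick λ and p by validation error, since the validation frames represent the intended use.
7. I'll evaluate the test frames once and plot their residuals against the torsion angle, watching the thinly populated bins. Then I'll predict the remaining frames, add E_mean back, and make the distributions.

The model file will carry a note saying that it was built for labeling this trajectory. I don't need any free-atom calculations, so I can start fitting today.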